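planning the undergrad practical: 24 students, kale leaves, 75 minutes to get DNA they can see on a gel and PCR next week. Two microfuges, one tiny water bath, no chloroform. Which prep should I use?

Use an Edwards prep, which is an SDS extraction followed by isopropanol precipitation. It needs no heat or chloroform and works well on brassicas. The buffer is 200 mM Tris pH 7.5, 250 mM NaCl, 25 mM EDTA and 0.5% SDS.

Have each student grind two tube-lid punches of young leaf with a micropestle, add 400 µL of buffer and grind again. Spin at full speed for 3 minutes, transfer 300 µL into 300 µL of isopropanol, invert and leave for 2 minutes. Spin for 5 minutes, wash with 500 µL of 70% ethanol and spin for 2 minutes. Remove all the liquid, air dry for 10 minutes and dissolve in 50 µL of low-EDTA TE containing 20 µg/mL RNase A, since RNA otherwise dominates the gel.

With reagents aliquoted and synchronized spins of 12 tubes per microfuge, allow about an hour. Point the hinges outwards so everyone knows where their pellet is. Freeze the DNA, then next week run 10 µL on a gel and use 1 µL per 25 µL PCR, diluting tenfold if it fails.

Try it once beforehand with the same kale and keep that DNA as spares. Plant columns give cleaner DNA, but the heating and extra spins make them practical only if students work in pairs.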